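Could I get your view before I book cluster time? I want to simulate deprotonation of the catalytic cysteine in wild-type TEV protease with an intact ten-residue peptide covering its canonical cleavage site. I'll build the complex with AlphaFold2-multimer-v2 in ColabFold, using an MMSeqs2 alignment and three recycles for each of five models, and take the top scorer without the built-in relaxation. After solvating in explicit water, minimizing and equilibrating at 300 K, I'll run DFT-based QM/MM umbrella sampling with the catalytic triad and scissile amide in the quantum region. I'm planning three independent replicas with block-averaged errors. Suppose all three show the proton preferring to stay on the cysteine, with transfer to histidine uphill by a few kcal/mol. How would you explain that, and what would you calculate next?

My first thought is whether the predicted peptide pose could produce that result, since all three replicas would inherit it. It would have to be out of register or badly seated beside the triad. But this is the canonical ENLYFQ/S or G motif in a protease with well-defined specificity pockets and known peptide-bound crystal structures, which makes it a very favourable case for prediction. You can see the register in a quick overlay, and your minimization and equilibration will take care of the small clashes left by skipping relaxation. I would go ahead with that model.

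So I would look to the chemistry. A cysteine thiol normally has a pKa around 8.5 and a protonated histidine around 6.5, which by itself puts transfer roughly 3 kcal/mol uphill. The protein has to supply extra stabilization to favour the ion pair. Papain does, but TEV protease has a chymotrypsin-like fold and need not behave the same way. Asp81 helps stabilize protonated His46, while the bound peptide limits the water available to solvate the Cys151 thiolate.

That is quite compatible with catalysis. A cost of 2 to 4 kcal/mol leaves roughly 3% to 0.1% as ion pair, and it is small beside an overall barrier likely to be in the high teens. The exact value will depend somewhat on the functional, but the more interesting question is whether the proton moves before or during attack.

I would interpret your result as a neutral Cys–His resting state in the substrate complex, with histidine acting as a general base to generate the nucleophile. Next, calculate a two-dimensional free energy surface for proton transfer and the sulfur to carbonyl carbon distance, which will distinguish stepwise from concerted attack. Then follow protonation of the leaving nitrogen and C–N cleavage to the acyl-enzyme, measuring the overall acylation barrier from the neutral state.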